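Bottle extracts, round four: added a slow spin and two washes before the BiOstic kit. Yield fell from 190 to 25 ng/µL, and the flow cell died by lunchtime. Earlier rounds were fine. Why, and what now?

The added steps are the likeliest cause, so go back to putting untreated broth into BiOstic. The spin removes human cells, but also bacteria that clump or settle with them. For the same input mass you would need nearly eight times as much eluate, bringing along more of any residual SPS or kit salts. That carryover probably killed the pores, though the mechanism is uncertain.

If you kept the volume the same instead, also suspect underloading. A bubble or poor flow cell comes third.

1. Look at the run report. Widespread, progressive pore loss suggests contaminants, plenty of available but idle pores suggests underloading, and a solid dead patch suggests air. A nuclease wash may rescue blocked pores, but not destroyed ones.
2. Check the human read fraction in earlier rounds. Flagged broth is usually mostly microbial already, and at 40% human, perfect depletion gives only about 1.7 times the microbial data.
3. If the remaining extract's 260/230 is below 2.2, clean with 1.8x AMPure and two 80% ethanol washes, elute small, and recheck Qubit and purity before trying a used cell. If it stays impure, re-extract.
4. For round five, use the original protocol and remove human reads computationally.

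Only if host reads really limit coverage, split one bottle between the original method and a depleted prep, comparing microbial bases per hour on separate flow cells. Keep any slow spin near 150 g for five minutes, recover bacteria at 10,000 g or more, and Gram stain the discarded fractions to see where they go.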